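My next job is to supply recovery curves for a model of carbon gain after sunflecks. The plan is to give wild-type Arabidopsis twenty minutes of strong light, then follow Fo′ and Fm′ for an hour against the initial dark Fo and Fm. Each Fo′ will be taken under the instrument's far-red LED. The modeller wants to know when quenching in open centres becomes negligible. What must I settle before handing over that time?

Far-red could lift the measuring intensity, and an inflated Fo′ would send (Fo/Fo′ − 1) × Fm/Fo to zero too early. I'll switch the LED repeatedly over a blank and an inert standard. Given any step, my first move is to deduct the blank offset, divide far-red readings by the standard's leftover on/off ratio, and test that on a fainter standard.

I still expect open-centre quenching about a third below closed. Perhaps closed centres add triplet quenching, or perhaps the rates combine non-additively. I'll leave that gap intact and take the recovery time from the verified open-centre curve.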